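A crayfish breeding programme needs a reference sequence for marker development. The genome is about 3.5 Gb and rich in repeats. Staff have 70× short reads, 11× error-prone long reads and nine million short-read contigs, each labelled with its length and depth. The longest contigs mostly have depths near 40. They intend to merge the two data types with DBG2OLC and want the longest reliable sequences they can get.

1. Which contigs should go in?

Plot depth against length to confirm the single-copy band, then keep those above 300 bp with depths of roughly 20 to 60. Test a lower floor if the animal is heterozygous.

2. Why not use them all?

Contigs anchor long-read overlaps. Deep ones tend to be repeats linking unrelated reads, shallow ones are often errors, and tiny ones say little.

3. Must discarding most contigs shrink the result?

No. Long reads still supply that sequence, so length and contiguity can both rise. Verify this against an unfiltered run.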